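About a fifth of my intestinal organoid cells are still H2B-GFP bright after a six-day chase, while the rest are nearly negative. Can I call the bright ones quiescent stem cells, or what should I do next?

Not yet. Retention only shows that they divided little, and a fifth of the culture is more likely to be differentiated cells, particularly Paneth and enteroendocrine cells, or enterocytes that stopped cycling early.

1. Stain whole mounts for lysozyme, chromogranin A, KRT20 and OLFM4 after a two-hour pulse of 10 µM EdU. Imaging also reveals any bright dead cells trapped in the lumen.
2. Sort live bright and dim singlets, separating out CD24-high secretory cells, and replate equal numbers with Wnt and 10 µM Y-27632. Compare organoid formation after a week and again after passaging.
3. Extend the chase through a passage to clear short-lived cells.

Noncycling, undifferentiated cells that regenerate organoids would support your claim, although secretory precursors can also revert. Until then, call them label-retaining cells.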